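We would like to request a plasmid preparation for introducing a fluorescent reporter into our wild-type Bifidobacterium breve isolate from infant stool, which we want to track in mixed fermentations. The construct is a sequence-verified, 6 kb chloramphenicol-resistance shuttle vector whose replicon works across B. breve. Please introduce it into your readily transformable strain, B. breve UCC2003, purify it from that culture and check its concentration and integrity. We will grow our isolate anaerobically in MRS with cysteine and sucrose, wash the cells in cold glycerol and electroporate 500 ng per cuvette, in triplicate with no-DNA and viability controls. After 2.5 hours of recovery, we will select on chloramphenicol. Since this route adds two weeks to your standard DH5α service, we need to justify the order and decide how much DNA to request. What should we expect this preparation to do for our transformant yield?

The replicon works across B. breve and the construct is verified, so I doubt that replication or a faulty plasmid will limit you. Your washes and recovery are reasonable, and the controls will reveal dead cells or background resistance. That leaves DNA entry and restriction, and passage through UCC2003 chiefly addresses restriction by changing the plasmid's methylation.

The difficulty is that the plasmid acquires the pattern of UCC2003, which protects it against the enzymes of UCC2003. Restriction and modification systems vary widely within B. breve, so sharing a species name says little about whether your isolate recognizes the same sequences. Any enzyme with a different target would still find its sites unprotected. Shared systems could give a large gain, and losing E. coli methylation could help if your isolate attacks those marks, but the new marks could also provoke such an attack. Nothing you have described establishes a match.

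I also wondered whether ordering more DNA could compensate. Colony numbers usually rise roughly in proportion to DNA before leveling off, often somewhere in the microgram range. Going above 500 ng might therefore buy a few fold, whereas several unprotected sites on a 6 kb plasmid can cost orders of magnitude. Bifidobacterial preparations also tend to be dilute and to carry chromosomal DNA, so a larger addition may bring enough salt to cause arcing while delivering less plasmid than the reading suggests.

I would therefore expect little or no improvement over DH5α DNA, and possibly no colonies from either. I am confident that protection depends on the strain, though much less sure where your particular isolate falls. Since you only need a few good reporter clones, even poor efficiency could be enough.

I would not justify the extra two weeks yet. What remains is to decide which marks, if any, the plasmid should carry into a strain whose defenses are unknown. A mismatched pattern can fail to cover the sites that need protection while creating targets for enzymes that attack methylated DNA. Passage through UCC2003 could thus leave you worse off than having no methylation, and the Dam and Dcm marks from DH5α carry a similar risk. That second source of loss is one we can cheaply avoid.

Ask for the plasmid to be purified from dam⁻ dcm⁻ E. coli, and request about 5 µg for three rounds of triplicates. That host should give DNA clean and concentrated enough to limit arcing. Use 500 ng per cuvette with your existing controls, expecting that ordinary restriction may still keep colony numbers low. Should the cells survive without giving transformants, read the isolate's methylation pattern by long-read sequencing and choose a donor only on evidence of a match.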